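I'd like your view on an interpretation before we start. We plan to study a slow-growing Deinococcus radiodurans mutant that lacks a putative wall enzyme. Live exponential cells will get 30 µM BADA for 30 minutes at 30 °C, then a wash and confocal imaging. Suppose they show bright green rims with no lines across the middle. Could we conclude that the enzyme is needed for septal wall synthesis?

Your argument would rest on something failing to light up. Such an absence is informative only if the method lights up that place when all is working normally. A structure can be missing, present but inactive, or growing without taking up the probe, and all three give the same empty patch.

Here the normal case is already empty. In live wild-type D. radiodurans, that BADA pulse labels the peripheral wall and leaves septa essentially dark, despite their growth. The explanation isn't known. You would be attributing the ordinary staining pattern to your deletion, and might also mistake pairs of sisters for large cells that had failed to divide.

So no, you would need two further observations, each with wild type alongside. To learn whether septa exist, add 15 µM Nile Red for the second half of the pulse and examine the channels separately. This membrane dye shows the partitions that BADA misses.

To learn whether that wall expands, return the washed cells to the incubator for one doubling. Wild type takes about 130 minutes in rich medium, but measure the mutant's own time, and check that it too starts with dark septa and keeps its label in place. Compare green and red-only lengths before and after in 40–50 newly separated pairs per time, excluding septa built during the chase. Both lengths increase in wild type. A selective loss of the red-only increase would support a defect in the expansion of septum-derived wall.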